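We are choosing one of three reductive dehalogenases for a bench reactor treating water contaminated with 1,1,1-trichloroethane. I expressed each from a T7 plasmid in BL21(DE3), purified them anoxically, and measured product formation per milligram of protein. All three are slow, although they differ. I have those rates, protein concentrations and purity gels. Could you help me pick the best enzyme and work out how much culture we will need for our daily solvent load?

Hold off on sizing, because your rates combine catalytic ability with how well each protein was assembled. T7 production in BL21(DE3) can give so little active enzyme that you could choose the wrong candidate and overestimate the culture requirement by an order of magnitude.

First, transfer the genes to a trc vector and use DH5α. This matters most, and can improve activity severalfold with native B12 uptake alone. Should you have access to a strain engineered for iron-sulfur assembly, try it ahead of stock strains.

Second, cotransform with btuCEDFB on high-copy pRSFDuet. Do not return to a DE3 strain to satisfy its T7 promoters. In DH5α this plasmid can raise cobalt loading and activity about twofold, although the mechanism remains unproven.

Third, grow in aerated rich medium, supplying 1 µM hydroxocobalamin at OD600 0.4–0.6. When cultures reach 0.8–1.0, cool them, purge with nitrogen, and add iron, cysteine and 1 mM IPTG. Leave them overnight at 15 °C and do all subsequent work anoxically.

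Fourth, validate the system with a known enzyme before judging candidates, because the case for DH5α rests on limited lysate evidence. Give both hosts identical plasmids, and set the helper against its empty backbone. With titanium(III) citrate and methyl viologen supplying electrons, select whichever forms most product per amount of cells.

Fifth, purify all three from that system. Complete enzyme holds one cobalt, eight irons and eight acid-labile sulfides. Loading can differ greatly between proteins, so calculate for each:

occupancy = moles of cobalt / moles of enzyme

estimated activity of cobalamin-loaded enzyme = specific activity / occupancy.

If an enzyme's corrected value agrees between old and new preparations, loading probably explains the change.

Finally, choose by the activity you actually recover per litre, using the corrected values to see where better loading could pay off. Divide your required removal rate by that recovered activity to get a minimum culture volume, then check rate and lifetime under reactor conditions.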